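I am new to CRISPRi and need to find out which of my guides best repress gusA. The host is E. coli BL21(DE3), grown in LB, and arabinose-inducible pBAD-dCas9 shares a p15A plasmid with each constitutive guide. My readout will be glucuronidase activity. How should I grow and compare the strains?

Most people would add 0.2% arabinose, but here that lowers GusA even without a guide, leaving too little range for ranking. A matched control only reveals the loss. Your best guides should give about 100-fold knockdown uninduced.

Pilot a few beside a no-guide strain, with and without arabinose. Dilute overnights 1:50 into selective LB with 1 mM p-nitrophenyl glucuronide, grow for 3 hours at 37°C, and assay washed, permeabilized cells. If uninduced guides bring activity near that of no-guide cells grown without glucuronide, drop arabinose from the whole screen.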